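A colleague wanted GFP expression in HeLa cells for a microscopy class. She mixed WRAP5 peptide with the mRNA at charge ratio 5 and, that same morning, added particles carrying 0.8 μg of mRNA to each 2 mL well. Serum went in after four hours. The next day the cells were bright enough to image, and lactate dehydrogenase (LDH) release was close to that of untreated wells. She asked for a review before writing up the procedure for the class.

LDH release after peptide:mRNA transfection can depend on particle age as well as dose. At around 2 μg of mRNA per 2 mL well, fresh WRAP5 particles can damage membranes, whereas particles stored already mixed at 4 °C for one to three months tend to be gentler and still express well. Her wells received only 0.8 μg, a dose that HeLa cells tolerate fresh, and her LDH reading agrees. Storage would have no damage to reduce. She should keep mixing on the day and write up the procedure as it stands.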